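Briefly withdrawing serum lets immunologists give mouse B cells a drug that serum proteins would bind. The signals to switch antibody class stay in the dish, yet fewer cells switch to IgE, because serum also supplies steroid hormones that support this response. A culture can have its obvious input and still underperform for want of an inconspicuous one.

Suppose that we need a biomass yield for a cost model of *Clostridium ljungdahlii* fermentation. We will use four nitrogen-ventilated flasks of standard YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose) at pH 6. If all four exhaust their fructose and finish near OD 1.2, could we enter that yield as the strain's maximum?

This plan also leaves minor requirements to undefined ingredients, and whichever runs short will set the output. Fructose, like the switching signals, is deliberately provided, while iron, like the hormone, arrives incidentally. Here nothing need be withdrawn, since the complete recipe already falls short. The model would receive a yield about 40% too low.

Standard YTF is iron-limited for this organism, even when replicates agree and the sugar disappears. Add 20 µM iron(II), as 5.6 mg/L iron(II) sulfate heptahydrate, and expect an OD near 2 in about half the time. Follow CO₂ production, in which a plateau with fructose remaining signals a limitation. Take the yield from supplemented flasks whose rate climbs until the fructose is gone.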